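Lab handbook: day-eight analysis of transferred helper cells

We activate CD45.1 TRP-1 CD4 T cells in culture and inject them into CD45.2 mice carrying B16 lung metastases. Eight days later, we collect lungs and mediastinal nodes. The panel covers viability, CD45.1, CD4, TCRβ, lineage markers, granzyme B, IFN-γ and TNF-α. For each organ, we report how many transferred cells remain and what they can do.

1. Record input purity and CD4 expression as a baseline. Skip CD4 enrichment at harvest, because many donors in tumour tissue can lack CD4 within a week.
2. Gate live singlets, then CD45.1, setting the boundary with tumour-bearing mice given no cells. This step matters most. CD4-negative donors tend to carry more granzyme, kill better and co-produce cytokines less often, so requiring CD4 understates numbers and cytotoxicity while inflating polyfunctionality.
3. Only then split donors by CD4. Measure the negative fraction, f, in unstimulated wells, since restimulation itself can lower CD4. Do this for each organ, as lung may exceed node.
4. Establish that the negative cells are T cells by confirming TCRβ and excluding CD8, B-cell, NK, myeloid and erythroid markers.
5. Report counts, granzyme and peptide-induced cytokines for all donors and both subsets, so that differences stay visible. Total donors equal the CD4-positive count divided by (1 − f).
6. Avoid claiming conversion without stringently sorted input. Evidence for this subset is limited, and pre-existing negative cells might simply have expanded.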